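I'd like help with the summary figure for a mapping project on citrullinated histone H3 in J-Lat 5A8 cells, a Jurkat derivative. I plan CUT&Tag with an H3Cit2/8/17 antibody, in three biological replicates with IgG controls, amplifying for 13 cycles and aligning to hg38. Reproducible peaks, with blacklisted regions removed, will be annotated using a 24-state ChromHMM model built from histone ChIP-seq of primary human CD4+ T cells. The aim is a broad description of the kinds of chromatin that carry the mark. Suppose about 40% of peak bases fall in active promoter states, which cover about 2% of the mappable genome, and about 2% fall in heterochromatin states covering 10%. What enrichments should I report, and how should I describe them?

The direct reading is about 20-fold enrichment in active promoter states (40%/2%) and 0.2-fold, or fivefold depletion, in heterochromatin (2%/10%). On a log2 axis, these are roughly +4.3 and −2.3.

What could undo this is that the states come from primary CD4+ T cells, whereas your peaks come from a leukaemia line. The mismatch would have to reassign most of the relevant sequence to change the picture. Active promoters are among the most stable states across cell types, especially within one lineage, and even if half your promoter overlap were misassigned, roughly tenfold enrichment would remain. Heterochromatin boundaries vary more, but erasing that depletion would take about five times the overlap you see. Such differences matter for individual loci and enhancers far more than for this broad summary.

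The direct reading holds. Plot both values with a legend such as: "H3Cit2/8/17 CUT&Tag peaks in J-Lat 5A8 cells are enriched about 20-fold in active promoter states and depleted about fivefold in heterochromatin states, as defined in primary CD4+ T cells, relative to mappable genome coverage."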